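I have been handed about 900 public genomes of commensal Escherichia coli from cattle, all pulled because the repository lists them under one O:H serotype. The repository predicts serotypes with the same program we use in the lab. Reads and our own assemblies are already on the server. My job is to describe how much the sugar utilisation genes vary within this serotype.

Any stray serotype will inflate the variation, so membership comes first. Sharing a program with the repository does not guarantee sharing its answers. In Salmonella, a few percent of stored calls can fail to reproduce, mostly in one direction. I don't know the rate for E. coli, so I'll measure it.

I'll retype every assembly, run a second typer on the reads, and keep each source in its own column. For each pair, I'll divide matches by isolates compared, then sort conflicts by alternative serotype. Partial calls get a separate count, and probable mixtures go aside.

For a recurring H conflict I need a fliC tree, and for an O conflict a tree of the O-antigen locus, each with undisputed isolates and confirmed references for both types. I'll also cluster core genome allele profiles and, separately, gene content. Borrowing the nearest reference's name won't do, because close relatives can carry different antigens.

I'll drop a group when my calls, the tree and the clustering all contradict its label. If only genome similarity argues against it, it stays unresolved, and I'll report variation with and without it.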